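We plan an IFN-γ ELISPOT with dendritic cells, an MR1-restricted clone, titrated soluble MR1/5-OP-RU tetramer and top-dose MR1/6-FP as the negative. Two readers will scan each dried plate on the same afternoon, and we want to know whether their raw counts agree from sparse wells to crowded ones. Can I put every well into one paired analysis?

Fading between scans is the usual concern, but it won't matter within an afternoon.

Your negative is a treatment in its own right, and an active comparator can hide an effect. In bacteria, the arabinose that induces gene silencing can itself suppress the target, leaving little knockdown to see. Similarly, concentrated MR1/6-FP, though silent when plate-bound, can stimulate with dendritic cells for unknown reasons.

To mislead you, however, those wells would have to serve as a biological baseline. You're comparing two counts of the same spots, and whatever produced them, both readers see the same membrane.

So yes, include every well, with no added controls. Plot each well's difference between readers against its mean count, and report the bias and limits of agreement across the range.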